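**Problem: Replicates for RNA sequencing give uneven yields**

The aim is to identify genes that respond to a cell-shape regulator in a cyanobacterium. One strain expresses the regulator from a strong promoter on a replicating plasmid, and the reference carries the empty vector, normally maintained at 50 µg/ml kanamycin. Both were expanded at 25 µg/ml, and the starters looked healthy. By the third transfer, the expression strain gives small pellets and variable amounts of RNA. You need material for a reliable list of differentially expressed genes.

Regrow the expression strain from an early stock at about 3 µg/ml kanamycin, and prove that it survives repeated transfers before extracting more RNA. Such a strain may sustain only about a tenth of the empty-vector dose. Stronger selection probably favors cells with more plasmid, driving the regulator to lethal levels. Healthy starters are weak reassurance, because initial growth can exaggerate the usable dose roughly fourfold. Sequencing dying cultures would mix the regulator's targets with responses to cell damage.

1. Take the empty-vector dose as C and start the working culture near C/15. Keep a reserve near 2 µg/ml. If you must transform again, include low-dose plates, although no plate dose is established.
2. Set up 50, 25, 12.5, 6.3, 3.1 and 1.6 µg/ml. Do this separately for each host background, since one with less native regulator may tolerate more.
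3. Inoculate plasmid-free cells at the same concentrations to learn which still select.
4. Subculture the whole series several times, covering at least as many transfers as the RNA experiment needs. This step matters most. Pellet a sample at each transfer, and score a blue or pink supernatant as lysis.
5. Pick a concentration that supports continued growth with no lysis and with the plasmid retained. If plasmid-free cells survive it, harvest early passages and verify the plasmid frequently. Do not return to a dose that causes lysis.
6. Grow the reference at that same concentration, so that antibiotic exposure does not differ between the groups.
7. Compare the strains by immunoblot. Detecting the plasmid does not establish that the protein is elevated.
8. Harvest intact replicates at matched density and prepare the libraries.

These starting doses rest on limited experience, mainly with BolA in Fremyella diplosiphon, and the copy-number explanation has not been measured directly. Let your own passage series set the final concentration.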